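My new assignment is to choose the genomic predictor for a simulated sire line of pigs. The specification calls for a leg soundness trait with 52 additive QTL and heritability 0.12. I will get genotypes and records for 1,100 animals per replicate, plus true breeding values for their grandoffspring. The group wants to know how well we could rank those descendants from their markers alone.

My instinct is to use GBLUP, since the effects are additive and the records are few and noisy. Here that would lose accuracy. At around 50 QTL a tuned random forest does better, and a small reference with low heritability is where it gains most. At 100 QTL I would stay with GBLUP for a reference this size, but I have 52.

I will set aside one replicate to tune leaf size and markers sampled per split, then freeze those settings. The forest and GBLUP will get identical training animals in every other replicate. The forest probably benefits from splitting early near large QTL, so I will also try BayesB, which might capture the same gain.

For each model, I will correlate the grandoffspring's predictions with their true values. I will report the mean within-replicate difference from GBLUP with its standard error, along with the slope of true on predicted values. The forest's slope will exceed one, but that compression does not affect ranking.

I will recommend the forest for this line, unless BayesB matches it, in which case I will recommend BayesB.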